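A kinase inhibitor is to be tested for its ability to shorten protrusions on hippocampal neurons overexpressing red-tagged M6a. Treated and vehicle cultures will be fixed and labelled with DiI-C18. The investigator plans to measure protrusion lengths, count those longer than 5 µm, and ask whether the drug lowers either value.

Start from the fact that DiI labels fixed M6a tubules only partially. For any tubule,

traced length = living length − length lost in fixation − length left unseen.

The unseen term can also push a tubule below 5 µm, turning a length error into a counting error. It need not cancel between treatments: if the drug removes a stretch that DiI would have missed, real shortening goes unrecorded.

Reduce this term by tracing the red tag. To obtain an equivalent baseline, give drug and vehicle to neurons carrying a red, non-tubulating membrane control with matched expression and surface delivery.

The fixation term affects every channel alike, so only a live image can expose it. Image about 5–10 neurons per group with exposure suited to thin protrusions, then fix and revisit them. Withhold M6a antibodies until after fixation, since antibody-induced collapse could mimic the drug.

If any group's tag counts or lengths decrease beyond tracing error and normal motility, test the inhibitor with quick, gentle live imaging throughout. If none does, judge it from the tag in fixed neurons.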